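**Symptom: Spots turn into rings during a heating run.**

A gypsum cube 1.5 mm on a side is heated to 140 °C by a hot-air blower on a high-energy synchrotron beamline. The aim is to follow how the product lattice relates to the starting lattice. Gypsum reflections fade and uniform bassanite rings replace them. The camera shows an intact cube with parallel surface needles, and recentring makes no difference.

**Likely cause:** The cube is too thick for its water to escape. Liquid apparently gathers in cavities, dissolves gypsum and precipitates unaligned bassanite. The beam mostly samples this core, while the camera sees only the oriented skin. Stronger airflow cannot drain the interior.

**Fix:** Reduce the size before heating. Crushing the finished cube cannot restore lost orientation.

1. Grind fresh gypsum through a 35 µm sieve.
2. Heat an open layer for one hour at 130 °C, aiming for 15.7% mass loss. Avoid sealed capillaries.
3. Keep it under dry nitrogen, then transfer it in absolute ethanol to carbon-coated TEM grids.
4. Take brief electron diffraction patterns from individual grains, since a whole powder gives rings regardless. Index any new rings, which may be beam-generated CaO.

A porous, formerly single-crystal grain that gives single-crystal spots supports inherited orientation.

**Confirmation:** Warm another cube at 100 °C for 30 minutes and look for cavities and disordered fibres in transmitted light. The limiting thickness is unknown, so find it by measuring progressively thinner slabs on the beamline.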